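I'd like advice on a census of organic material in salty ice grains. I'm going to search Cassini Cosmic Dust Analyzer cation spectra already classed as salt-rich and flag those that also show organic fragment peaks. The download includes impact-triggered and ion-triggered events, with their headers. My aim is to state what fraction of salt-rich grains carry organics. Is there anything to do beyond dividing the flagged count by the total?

Yes, split the counts by trigger mode first. A subtype's share can depend on how recording began. For phosphate-rich E-ring grains in this same class, the denominator makes a nearly threefold difference, which is reason to check your organic subtype.

1. Count flagged and unflagged spectra in each mode. If the shares are similar, use your pooled fraction.
2. If flags gather in impact-triggered recordings, let f be the impact-triggered fraction of the class. The chance of all k landing there by coincidence is f^k. Use the binomial tail if only most do. You need more than one or two flags to tell.
3. Given an association, also calculate the flagged fraction p among the N impact-triggered spectra, with standard error √[p(1−p)/N].
4. Test that denominator before preferring it. Ion triggering omits the triggering species, usually Na⁺, and everything lighter, so crop impact-triggered spectra just after Na⁺ and reclassify them blind. Equal survival favors pooling. If mainly organic-bearing spectra drop out, try the restricted count first.

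Wherever the shares diverge, report both and base your census conclusions on what they agree about.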